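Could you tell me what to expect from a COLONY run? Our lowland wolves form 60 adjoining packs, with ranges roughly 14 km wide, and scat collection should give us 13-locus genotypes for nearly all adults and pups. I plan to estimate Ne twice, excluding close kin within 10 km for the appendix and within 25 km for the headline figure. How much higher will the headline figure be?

You're assuming that more of a correction pushes the answer further the same way. That is safe only if nothing else changes, and an exclusion zone that outgrows the group it was meant to trim starts taking different kinds of individual, while leaving fewer to analyse.

At 10 km you mostly trim packmates. At 25 km you may also lose a sister who is breeding in the next territory. Theory says that fewer siblings will raise Ne, but with wolves sampled this fully, be prepared for an estimate 35-45% lower. A value near 60 could become about 36, making the population look much more vulnerable than it is. Nobody has established why this happens, and the evidence for its size is thin.

Take your headline figure from a distance of about one home range, which for you means 10-15 km. Check it against demography: in European wolves Ne is roughly the number of packs, so look for something near 60. If the population is growing, use the count from the last years of your sampling period. Put the 25 km run in the appendix, and give the number of animals retained in each.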